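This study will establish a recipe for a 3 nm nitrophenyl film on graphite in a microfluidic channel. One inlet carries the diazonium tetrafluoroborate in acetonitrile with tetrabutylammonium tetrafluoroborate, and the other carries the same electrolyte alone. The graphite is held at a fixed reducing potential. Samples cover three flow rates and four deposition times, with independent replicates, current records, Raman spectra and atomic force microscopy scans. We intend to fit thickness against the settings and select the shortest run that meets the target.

Fit measured thickness against deposition time at each flow, and choose the recipe by ordinary interpolation. A special search for an intermediate flow would be needed if iodide generated the radicals, because the accompanying iodine can accumulate in slow streams and apparently destroy them. Here the electrode supplies the electrons and neither feed contains iodide. No iodine forms, so the calibration can proceed as intended.

1. Obtain step heights at the same channel position on every sample, using scans that resolve 1 nm. Scratch through continuous films to expose graphite, and confirm on an uncoated piece that the force used does not damage the substrate.

2. Average the steps within each sample. Treat separately coated samples as the replicates, and report their mean and spread.

3. Inspect the current records for interrupted contact or bubbles. Apply the same exclusion rules to all conditions before fitting.

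4. Fit a rising curve for each flow, allowing it to level off, since a growing aryl film impedes electron transfer. Examine the residuals, and pool flows only if their curves agree within experimental uncertainty.

5. Read off the time needed to reach 3 nm, with its uncertainty. Select the quickest condition within the tested range, breaking ties by reagent consumption. If every curve levels off below the target, test a more reducing potential in a new calibration.

6. Check the selected condition for holes and for uniformity along and across the intended working area. Use the Raman D/G ratio as evidence of bonding to graphite only, because it does not measure multilayer thickness.

7. Coat fresh samples using the chosen settings, and keep them out of the fit. Accept the recipe if their heights agree with the prediction and their coverage is adequate. Report potential, concentration, flow, duration and measurement position together.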